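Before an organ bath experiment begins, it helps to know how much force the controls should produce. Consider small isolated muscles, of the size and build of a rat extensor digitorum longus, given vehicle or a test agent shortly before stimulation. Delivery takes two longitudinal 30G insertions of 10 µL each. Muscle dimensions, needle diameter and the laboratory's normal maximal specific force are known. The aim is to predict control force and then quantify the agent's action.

The customary estimate subtracts the needle's fraction of the muscle's cross-section, giving a loss of a few percent. Its flaw is that it counts displaced tissue, whereas force depends on working fibers.

Suppose a fraction q of fibers stops contributing. Normal force F then becomes F(1 − q). A long track through short, slanting fibers could disable many of them, so q need not resemble the area fraction. That mechanism is unproven, but the effective q is around 0.3 even without fluid. Adding 20 µL of saline makes no detectable difference, so:

Expected vehicle force ≈ 0.7F.

An agent that scales force by k gives about 0.7kF. Hence k is agent force divided by vehicle force, provided insertion number, length and direction match.

Support for 0.7 is modest. Calibrate it with time-matched untreated, needle-only and vehicle muscles at 100–200 Hz, where the deficit shows. If vehicle falls well below needle-only, investigate the fluid. For any subsequent challenge, use the post-injection baseline as the denominator and also state absolute specific force.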